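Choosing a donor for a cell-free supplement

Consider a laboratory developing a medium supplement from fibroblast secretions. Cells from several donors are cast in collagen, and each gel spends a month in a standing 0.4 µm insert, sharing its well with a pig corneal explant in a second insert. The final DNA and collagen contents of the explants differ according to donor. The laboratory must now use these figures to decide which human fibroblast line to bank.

Test the explants for human cells before ranking donors. Fibroblasts can enter an adjacent insert within roughly three weeks and deposit matrix, so the highest score could belong to the best migrator. Because evidence is slight and laboratories' findings conflict, each system needs its own check. Image explants before rinsing, then assay them, surfaces included, for a human-specific marker, using gels and unexposed corneas as controls. Rank donors with and without positive wells, and confirm the choice using filtered conditioned medium. Unverified gains cannot be credited to secretions alone.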